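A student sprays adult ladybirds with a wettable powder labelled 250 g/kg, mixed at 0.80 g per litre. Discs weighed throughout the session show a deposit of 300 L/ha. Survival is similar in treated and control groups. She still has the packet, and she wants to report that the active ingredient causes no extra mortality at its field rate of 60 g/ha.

**1. Do her records establish that she applied 60 g/ha?**

No. They establish the powder mass and spray volume, but the strength comes from the packet. Actual content may be lower by about a quarter or higher by a third or more. Those bounds are poorly established, so she must test her own powder.

**2. What should she measure?**

She should assay three representative portions by validated chromatography against a certified standard, checking recovery and agreement. She also needs the concentration of the stirred spray, sampled at loading. Multiplying that concentration (g/L) by the measured deposit (L/ha) gives the delivered rate. Without a saved spray sample, she can only estimate it from the powder assay.

**3. Suppose the powder contains 200 g/kg. What follows?**

Her mixture held about 0.16 g/L and delivered 48 g/ha, leaving the field rate untested. She should repeat the test, calculating grams of powder per litre as 1000 × rate ÷ (deposit × measured content). Here that is 1000 × 60 ÷ (300 × 200), or 1.00 g. She should then verify the new solution and deposit.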